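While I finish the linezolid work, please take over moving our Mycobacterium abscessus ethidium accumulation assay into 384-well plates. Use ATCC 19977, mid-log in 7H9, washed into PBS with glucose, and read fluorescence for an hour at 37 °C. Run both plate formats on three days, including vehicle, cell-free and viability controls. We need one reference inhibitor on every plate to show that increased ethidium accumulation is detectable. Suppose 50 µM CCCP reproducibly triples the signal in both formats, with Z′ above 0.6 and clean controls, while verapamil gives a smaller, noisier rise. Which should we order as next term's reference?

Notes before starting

The reference has one job, which is to show that a plate can register increased ethidium accumulation. CCCP collapses the proton gradient, proton-driven efflux slows, more dye stays inside and binds nucleic acid, and fluorescence rises. I should see whether anything along that route makes the tripling misleading for this purpose.

CCCP is hardly a specific pump inhibitor, and de-energising M. abscessus could affect dye entry as well as export. That would matter if we were naming a transporter or explaining linezolid susceptibility, but we are claiming neither from this control. Verapamil also disturbs mycobacterial membrane energetics, so its weaker response would not buy a clean mechanism. Could 50 µM simply be killing the cells, or could the yellow compound be distorting the reading? The viability and cell-free controls address those possibilities, and both are clean.

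Then there is the ceiling. Ethidium binding sites and the detector both have limits, so three times the fluorescence need not mean three times the dye. Compression at the top would shrink the window, though, and we already have ample separation. I don't need the reference to calibrate intracellular concentration or to resemble a weak hit. A smaller, noisier rise would mostly make us reject perfectly usable plates.

The smaller wells are the remaining question. These cells clump and settle, and evaporation and oxygen supply change with well geometry over an hour at 37 °C. If those effects were large enough to matter, I would expect scattered replicates or a reduced response in 384 wells. Instead, the same tripling holds in both formats across three days, with Z′ above 0.6, using the strain and glucose buffer we will actually run.

On those results I'm confident in the straightforward choice, and I see no reason for further experiments. I'll order CCCP for next term and use it at 50 µM on every plate as the positive reference for ethidium accumulation.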